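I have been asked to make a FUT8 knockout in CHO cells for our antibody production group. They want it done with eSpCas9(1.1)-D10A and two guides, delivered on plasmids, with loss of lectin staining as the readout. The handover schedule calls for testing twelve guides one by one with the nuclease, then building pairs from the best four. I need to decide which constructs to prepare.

The cut from twelve to four bothers me. It assumes that a guide must do well with the nuclease to be useful for nicking. In human cell lines transfected with plasmids, that assumption fails: poor eSpCas9(1.1) guides can make effective pairs with the D10A enzyme. Mine are hamster cells, so I need to find out directly whether they behave that way.

I will still run the nuclease round, since good cutting shows me which guides are expressed and engage their targets. Those become my partners. For each poor cutter, I will look for one on the other strand, within about 100 bp, with both PAMs facing out.

Each such pair needs three comparisons at the same total DNA: the poor cutter with nuclease and each of the two guides alone with nickase. If the pair clearly beats all three, it stays. I also need a non-targeting sample and a proven pair, whose failure would send me back to the assay.

I will prepare all twelve guides and give the production group whichever pair removes lectin staining from the most cells with the nickase.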